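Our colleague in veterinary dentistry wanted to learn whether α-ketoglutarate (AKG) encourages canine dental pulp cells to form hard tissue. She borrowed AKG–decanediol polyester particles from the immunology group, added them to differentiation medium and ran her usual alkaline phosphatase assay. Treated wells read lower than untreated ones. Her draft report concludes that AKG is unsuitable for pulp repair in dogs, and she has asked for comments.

This conclusion may blame AKG for its partner's effect. Hydrolysis frees one decanediol per AKG, and such particles can suppress osteoblast differentiation and aggravate macrophage inflammation. Switching to better-tolerated 1,8-octanediol can turn that suppression into stimulation, which matters more than slow release.

She should heat AKG and octanediol 1:1 at 120 °C under vacuum for 36 hours and prepare small particles. Pulp cells may rank the diols differently, so she should compare both polymers with untreated, free-diol and size-matched PLGA controls, measuring mineralization too.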